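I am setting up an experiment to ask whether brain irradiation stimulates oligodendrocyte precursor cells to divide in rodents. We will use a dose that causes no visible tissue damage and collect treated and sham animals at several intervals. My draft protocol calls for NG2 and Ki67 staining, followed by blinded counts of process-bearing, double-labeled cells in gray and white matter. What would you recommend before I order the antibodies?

Add Iba1 to the same sections as NG2 and Ki67, and exclude every Iba1+ cell from your precursor count. Microglia can divide, remain branched and label for NG2 without visible damage. Their division rises around eightfold a week after 10 Gy in young adult rats, so including them tends to exaggerate the treatment effect. Blinding cannot remove that bias, and CD68 misses too many microglia to replace Iba1.

Image treated animals and age-matched shams in confocal steps near 0.5 µm, requiring label around each Ki67+ nucleus. Score nonvascular NG2+/Iba1− cells as presumptive precursors, and confirm on extra NG2/Iba1/PDGFRα sections that almost all express PDGFRα. Give densities per cubic millimeter for dividing precursors and dividing microglia or macrophages, split by region, age and interval.

If c is the Iba1+ fraction of NG2+/Ki67+ cells, the corrected fold change equals the pooled fold change × (1 − c_treated)/(1 − c_sham). Measure c in every group, because the evidence is limited to single doses in male rats and the response fades over subsequent weeks.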